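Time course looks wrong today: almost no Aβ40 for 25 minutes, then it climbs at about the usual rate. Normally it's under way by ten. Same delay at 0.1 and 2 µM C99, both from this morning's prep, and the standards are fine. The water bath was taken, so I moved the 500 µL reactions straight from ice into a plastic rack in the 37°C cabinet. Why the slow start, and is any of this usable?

The reactions almost certainly warmed up slowly. Air and a plastic rack transfer heat poorly, so 500 µL from ice can take 20 minutes or more to approach 37°C, against a few minutes in water. The same delay at both concentrations, followed by a normal rate, fits that well.

The later points are usable as a provisional rate if you have at least three or four on a straight line. Fit those without forcing the line through zero and compare the slope with earlier runs. Don't use the early points or divide endpoint product by total time, and repeat the run for any kinetics you'll publish.

Next time, use the bath, a well-fitting heat block or a beaker of water already at 37°C in the cabinet. Prewarm the mix for five minutes, start with C99 and take a zero sample straight away.

To confirm the cause, put a thin probe in 500 µL of ice-cold buffer in the same rack and time its rise, which also tells you where to start today's fit. If properly prewarmed reactions still lag, compare this morning's C99 with another prep.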